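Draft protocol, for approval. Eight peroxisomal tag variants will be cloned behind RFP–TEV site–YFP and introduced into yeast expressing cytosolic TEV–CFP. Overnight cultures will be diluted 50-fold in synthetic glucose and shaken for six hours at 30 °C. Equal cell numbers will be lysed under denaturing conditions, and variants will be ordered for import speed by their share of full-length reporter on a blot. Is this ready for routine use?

Comments. The last step uses an unmodified molecule as a receipt for delivery, although it stays in a living cell long after arriving. Such a receipt lasts only if the modifying enzyme is excluded, and a pathway that accepts proteins with partners attached offers no such guarantee.

Peroxisomal import is one of those pathways, and TEV probably enters while gripping the reporter. Cutting after delivery removes full-length signal, so the eight variants will look poorer and more alike than they are. The best could be overlooked. The place where RFP accumulates is unaffected by those later cuts, so please retain the growth conditions and replace the blot as follows.

1. Confirm matched protease levels by CFP, at an expression level that leaves detectable RFP in both cytosol and peroxisomes.
2. Collect live confocal images with a 100× objective, constant settings and no saturation.
3. Identify peroxisomes from YFP, which retains the tag after cleavage.
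4. Subtract background and divide mean peroxisomal RFP brightness by mean cytosolic RFP brightness to get B.
5. Calculate f = Bv/(Bv + 1 − v), taking the peroxisomal volume share v as 0.0085.
6. Order the variants from highest f to lowest, reporting the absolute fractions as approximate.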